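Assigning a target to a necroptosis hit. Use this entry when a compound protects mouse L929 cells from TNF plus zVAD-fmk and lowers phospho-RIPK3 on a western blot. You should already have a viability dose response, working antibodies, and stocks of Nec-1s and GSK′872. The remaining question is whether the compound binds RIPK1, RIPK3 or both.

Decide RIPK3 binding with recombinant mouse kinase domain, and order it first. GSK′872 binds and inhibits purified RIPK3 but leaves the endogenous protein's cellular thermal shift (CETSA) curve overlapping with vehicle, so it cannot serve as the CETSA positive control.

1. Mix 6–12 µg protein with SYPRO Orange in 25 µl. Titrate the hit threefold down from 30 µM. Include vehicle and 30 µM GSK′872 to show that binding is detectable.
2. Heat from 25 to 80 °C at 1 °C per minute. Discard post-peak points, which distort fitting, and compare Boltzmann midpoints with vehicle.
3. Confirm by ADP detection, since stabilization does not establish inhibition. Use 10 nM RIPK3 and 10 µM ATP for four hours, with 1 µM GSK′872 defining complete inhibition.
4. Test RIPK1 by CETSA, because Nec-1s does respond there. Treat with 20 µM compound for one hour, then heat for three minutes across 44–52 °C.
5. Call the hit probably RIPK3-negative only if it does nothing in both purified assays while GSK′872 responds. Reduced phospho-RIPK3 cannot decide this, because upstream RIPK1 inhibition also causes it.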